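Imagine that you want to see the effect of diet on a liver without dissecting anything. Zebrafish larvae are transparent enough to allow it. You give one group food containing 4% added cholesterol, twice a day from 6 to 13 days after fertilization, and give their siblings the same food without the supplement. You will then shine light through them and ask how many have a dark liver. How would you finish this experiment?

The choice that matters here is the schedule after day 13. Look on day 14, just after a meal, and the groups differ, but around a quarter to a third of the cholesterol-fed fish have clear livers. Look that same day after a 24-hour fast, and you have the same shortfall. Let the fast run to 48 hours, and nearly all those livers are dark. The controls, which have gone just as long without eating, stay clear.

Why the improvement? Going without food is the likeliest cause, although being one day older could also account for it. You can use the schedule without settling that question.

Some of you will want to double the cholesterol and save a day. Yet even at 8%, about one fed larva in three has a clear liver, so dose cannot replace the wait.

For our experiment, then, we give the last meal on day 13, remove leftovers from both groups, and count dark livers two full days later, on day 15.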